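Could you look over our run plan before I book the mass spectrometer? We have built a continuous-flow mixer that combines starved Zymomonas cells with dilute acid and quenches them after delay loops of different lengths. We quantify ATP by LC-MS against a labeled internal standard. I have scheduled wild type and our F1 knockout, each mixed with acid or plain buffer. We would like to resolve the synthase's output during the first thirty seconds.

Book enough time for nine series: wild type, the F1 knockout and an FO knockout, each mixed with acid, buffer and glucose at a final 5 mM. Feed all three treatments from the same starved batch of each strain.

Your instrument measures ATP precisely, but cannot tell why it fails to appear. Starved F1 knockouts can be poor at substrate-level phosphorylation too, giving a falsely low background. An FO knockout may remain metabolically competent and show an acid response that your present design would count as synthase output.

Process the glucose series first, including delays long enough for wild type to respond clearly. Reject as background any knockout whose response is much weaker.

At each delay, normalize ATP to biomass and calculate R as the change from time zero with acid minus the corresponding change with buffer. Subtract a qualifying knockout's R from the wild-type R. Present this as a provisional measure of ATP dependent on intact synthase, and plot the knockout's own rise as unexplained. Should neither qualify, publish the kinetics without assigning a share.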